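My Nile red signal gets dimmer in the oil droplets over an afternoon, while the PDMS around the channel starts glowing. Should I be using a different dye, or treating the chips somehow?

I would change the dye, and label the water instead if your experiment allows it. Nile red is small and hydrophobic, so it leaves the oil and dissolves in PDMS. The glowing walls show that this is happening, although bleaching may add to the fading.

For droplet outlines, try 10 to 50 µM fluorescein at pH 7.5 to 8, or about 10 µM sulforhodamine B. Both are charged and largely stay out of PDMS. The droplets appear dark, so invert the images before segmentation. Avoid rhodamine B, which also soaks in.

If the oil itself must be bright, there are three reasonable options:

- Glass capillaries or a glass chamber are the most reliable choice for simple geometries, because glass does not absorb the dye.
- A PVA coating may slow uptake. Fill freshly plasma bonded channels with 1% PVA for 10 minutes, blow them clear, bake at 110 °C for 15 minutes, and repeat twice.
- Fresh chips and a steady supply of emulsion from a glass syringe are often enough for short runs. Other neutral oil dyes, including BODIPY 493/503, can also enter PDMS.

To check for bleaching, compare your usual field with one loaded at the same time but kept dark. If yours is dimmer, lower the illumination and shutter between frames.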